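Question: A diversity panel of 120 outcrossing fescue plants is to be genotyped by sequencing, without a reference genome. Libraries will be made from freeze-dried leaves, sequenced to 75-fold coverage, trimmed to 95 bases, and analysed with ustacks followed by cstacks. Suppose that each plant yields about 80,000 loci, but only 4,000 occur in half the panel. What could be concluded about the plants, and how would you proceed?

Model answer: The shortage appears where individual results are combined. At such a step, real differences and failures of matching give the same output, so low sharing cannot yet be assigned to biology.

Here, cstacks could make the plants seem to have few restriction fragments in common. It can silently lose most shared tags, especially at high coverage. One unproven explanation is that errors make deep loci appear repetitive.

I would pool every plant's consensus sequences, with unique sample-labelled names, into a high-quality artificial FASTQ file, and rerun ustacks with `-m 1 -M 2 -N 4`. I would retain clusters containing at least 60 distinct plants. Recovering nearly all the original 4,000, plus many more, would implicate the merge. Before aligning reads, I would keep one tag from each group with at least 98% blastn identity, because alleles serving as separate references hide SNPs.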